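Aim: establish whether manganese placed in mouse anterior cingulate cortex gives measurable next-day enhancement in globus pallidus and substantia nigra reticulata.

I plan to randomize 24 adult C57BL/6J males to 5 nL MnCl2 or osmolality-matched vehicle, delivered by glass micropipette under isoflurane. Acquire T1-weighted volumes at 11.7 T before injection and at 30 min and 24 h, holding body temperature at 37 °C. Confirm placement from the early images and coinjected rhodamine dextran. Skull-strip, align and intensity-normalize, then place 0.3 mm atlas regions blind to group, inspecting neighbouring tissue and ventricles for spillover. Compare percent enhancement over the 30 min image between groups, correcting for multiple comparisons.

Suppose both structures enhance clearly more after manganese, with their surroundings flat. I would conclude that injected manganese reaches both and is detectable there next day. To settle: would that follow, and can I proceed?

The main alternative to manganese arriving in these nuclei is that something else makes them look brighter the next day. Surgery, anaesthesia and the osmotic load are shared with the vehicle group, so they should not produce that difference. Both nuclei are iron-rich and have distinctive native contrast, but comparison with each animal's earlier image accounts for this. Holding body temperature steady removes another source of T1 variation.

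Using the 30-minute image as the reference deserves a look, because manganese is already present then. Little should have reached such deep structures so soon, and any early arrival would reduce the measured enhancement. Your preinjection scan lets you see whether that happened. Intensity normalization could be influenced by the bright injection site, but a scaling error would shift neighbouring tissue too, so flat surroundings argue against it.

A 0.3 mm region is small enough for alignment errors and partial volume effects to matter. However, both nuclei can accommodate it, placement is blinded, and you are inspecting adjacent tissue and ventricles for signal that could bleed in. The tiny injection volume raises the possibility of a weak signal, while local toxicity could impair transport, but both would mainly threaten a negative result.

Route is the remaining question. Manganese can cross synapses, and the basal ganglia also accumulate it from the circulation. Substantial redistribution through blood is unlikely from 5 nL, and spread through cerebrospinal fluid should leave a broader pattern. More importantly, you claim only that manganese reaches these structures and is detectable. That holds whether it travels directly or through relays such as the striatum, and it does not require a direct cingulate projection.

I am fairly confident that your conclusion would follow from the result you describe. The remaining risk of an artefact confined to both nuclei, and only in manganese-treated animals, is small given your controls. Go ahead as planned.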